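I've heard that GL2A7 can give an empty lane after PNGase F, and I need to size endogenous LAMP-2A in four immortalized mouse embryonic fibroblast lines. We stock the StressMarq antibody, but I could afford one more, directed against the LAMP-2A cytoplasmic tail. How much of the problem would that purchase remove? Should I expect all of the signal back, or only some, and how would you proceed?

Buying a tail antibody is what most people would try first, and it is the right first replacement. I can't promise any particular recovery, however, because that depends on why the signal goes.

GL2A7 might need a glycan for binding, or might be affected when PNGase F converts glycosylated asparagine to aspartate. An antibody against the unglycosylated tail should avoid either difficulty. But the stripped protein might instead degrade, aggregate or be lost during blotting, and then the purchase could gain you nothing. The loss itself also varies from lab to lab, so confirm it locally.

1. Choose your most plentiful lysate and prepare a PNGase F reaction alongside a no-enzyme reaction, matching their denaturation and incubation.

2. Probe both with GL2A7 and, on parallel lanes, with C54H11 for LAMP-1. Resolve any blank mock or missing LAMP-1 shift before judging the LAMP-2 digest.

3. Inspect the 40-50 kDa region. A GL2A7 band there means that you have no signal loss to remedy, though assigning it specifically to LAMP-2A still takes an isoform-specific antibody. An isolated blank means that you have the problem, and that lane says nothing about size or quantity.

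4. Select a tail antibody that recognizes mouse LAMP-2A, favoring one validated on deglycosylated samples. Test it on the same two reactions.

5. Compare any digested band with the predicted mass, which is 0.11 kDa times the mature residue count, plus an allowance for O-glycans. If the new antibody also detects only the mock, investigate protein loss before buying anything else.

Endo H won't provide a way around this, since it leaves complex glycans on the mature protein.

Order the smallest vial of the tail antibody, keep GL2A7 for undigested samples, and commit all four lines only after the new antibody shows a core band.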